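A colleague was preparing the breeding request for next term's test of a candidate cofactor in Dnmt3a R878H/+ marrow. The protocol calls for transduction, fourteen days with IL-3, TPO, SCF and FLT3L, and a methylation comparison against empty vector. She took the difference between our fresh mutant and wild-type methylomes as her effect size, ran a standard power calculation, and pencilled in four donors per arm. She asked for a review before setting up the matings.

Recalculate the effect size from where the control will be on day fourteen. R878H/+ progenitors retain enough working DNMT3A to win back some methylation with empty vector alone, most likely because cytokine culture keeps its expression high. Dnmt3b-null cells do likewise, whereas Dnmt3a-null cells stay nearly flat. The request relies on a gap that will have partly closed by harvest.

Her existing data still define the regions. She should select those hypomethylated in fresh mutant relative to fresh wild type, record their means as M and W, and keep that set for all cultures. Any sample can then be expressed as (sample − M)/(W − M).

If spare mutants are available, she should carry empty-vector cells through the entire protocol. Their score on that scale is f, and the control to plan around is C = M + f(W − M). If matings cannot wait, 0.25 to 0.5 is a reasonable guess, and she should breed for the top of it.

The best she can reasonably expect is a return to wild type, an effect of W − C. Holding variance constant, numbers scale by about 1/(1 − f)². Halving the gap thus turns four donors per arm into roughly sixteen. She should rerun the calculator for an exact figure, allowing more if partial rescue matters.

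The request also needs cells for a wild-type DNMT3A positive control, and some Dnmt3a-null donors. A cofactor acting through DNMT3A should do nothing in the latter. An unexpected gain in their controls calls for checking deleted-exon coverage for incomplete deletion.

At analysis, the cofactor's contribution will be (treated − C)/(W − C), with C measured in the parallel control. Since the expected rise rests on few replicates under one set of conditions, a pilot is well worth doing before committing so many animals.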